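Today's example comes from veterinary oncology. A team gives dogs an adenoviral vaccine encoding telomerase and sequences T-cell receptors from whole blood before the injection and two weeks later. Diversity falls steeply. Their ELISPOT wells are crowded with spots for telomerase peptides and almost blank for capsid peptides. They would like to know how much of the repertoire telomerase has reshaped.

You might answer, "Nearly all of what changed." Yet a vector carrying no antigen can cut diversity about as much as a vaccine, even tenfold. ELISPOT sees one cytokine, in response to the peptides you supplied. Sequencing sees every expansion, possibly including those against other particle proteins or producer-cell residues.

So you must also sequence dogs given empty vector, matched in production, dose, route and schedule. Bleed both groups before and after each injection, and downsample to equal depth. From clonotype frequencies p, compute D = exp(−Σ p ln p), and then log10(D_after/D_before) for each dog. Telomerase gets credit only for the excess over controls.

What if the drops match? The vaccine may still have worked. Compare the share held by clones above 1%, and look for V and J biases recurring only in vaccinated dogs. These may separate groups that diversity cannot. Judge any gap against dog-to-dog variation.

That tenfold figure rests on limited mouse evidence, so let your own controls tell you its size in dogs.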